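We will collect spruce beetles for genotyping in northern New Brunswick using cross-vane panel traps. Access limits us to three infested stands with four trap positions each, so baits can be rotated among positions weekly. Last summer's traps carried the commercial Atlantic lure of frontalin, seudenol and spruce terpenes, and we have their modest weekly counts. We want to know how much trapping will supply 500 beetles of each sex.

The Atlantic lure contains frontalin and lacks MCOL, which makes it a poor match for what eastern beetles emit. Scaling up last summer's effort could waste most of our traps, since a matched blend may catch roughly four to ten times as many.

Our primary comparison will therefore be MCOL plus seudenol, without frontalin, against the Atlantic lure. A third treatment will add frontalin to the matched blend to isolate its effect, and the fourth will be the Rocky Mountain lure. All will carry identical spruce terpenes.

Traps will stand at least 15 m apart and rotate through a four-week Latin square in each stand. If a sample is lost, we will exclude that week for that stand. We will sex the catch and tally eastern larch beetles and predators separately.

We will fit the Poisson mixed model count ~ lure + week + stand + (1 | position), check overdispersion, test lure by likelihood ratio and make Tukey-adjusted contrasts.

The expected gain rests on limited funnel-trap evidence, so our own rates will set the effort. Required trap-weeks will equal 500 divided by the best lure's weekly catch per trap of the scarcer sex.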